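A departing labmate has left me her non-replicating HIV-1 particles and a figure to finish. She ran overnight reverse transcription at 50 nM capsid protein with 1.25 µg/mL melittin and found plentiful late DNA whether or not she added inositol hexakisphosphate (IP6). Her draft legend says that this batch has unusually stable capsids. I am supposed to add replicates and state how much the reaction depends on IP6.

Replicating her dose would leave the legend untested. Under about 2.5 µg/mL at this input, melittin can let synthesis proceed without making it need IP6. Leftover envelope might be sheltering the cores. Support for that idea is slim, so I will check it on her stock.

First I need to see the late signal vanish without dNTPs, ruling out plasmid. Then, keeping her input and buffer, I will run 0, 1.25, 2.5, 5, 10 and 20 µg/mL melittin, each with and without 40 µM IP6. After 16 hours at 37°C, I will measure early and late DNA and take the ratio of late copies with IP6 to those without. A denominator at background gives me only a lower bound.

If extra melittin selectively lowers the unsupplemented signal, insufficient membrane disruption is the better explanation and the legend must change. The replicates then belong where the ratio plateaus high and supplemented synthesis stays strong, perhaps near 10 µg/mL. Unusual stability is worth considering only if independence from IP6 survives this test.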